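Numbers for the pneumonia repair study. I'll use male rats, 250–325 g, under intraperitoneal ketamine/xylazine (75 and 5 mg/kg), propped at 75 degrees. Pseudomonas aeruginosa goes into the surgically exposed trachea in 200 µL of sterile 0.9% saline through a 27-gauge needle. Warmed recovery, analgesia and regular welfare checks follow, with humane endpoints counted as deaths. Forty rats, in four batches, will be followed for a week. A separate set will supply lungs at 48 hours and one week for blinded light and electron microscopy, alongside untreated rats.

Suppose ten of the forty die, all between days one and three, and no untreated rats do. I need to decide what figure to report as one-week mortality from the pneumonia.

Ten of forty is 25%. The untreated rats had no anaesthetic, neck incision or saline, so I should consider whether the procedure itself could account for some of those deaths.

The ketamine/xylazine dose is standard, and deaths from anaesthesia or airway obstruction would occur on the table or within hours. The 200 µL instillate is only about 0.6 to 0.8 mL/kg, a volume that rat lungs readily tolerate and absorb, and a 27-gauge puncture is a minor tracheal injury. For the procedure to matter, it would have to spare every rat during recovery and then kill several over the following days, which is unlikely. Deaths between days one and three fit the peak of acute Pseudomonas pneumonia, so the lack of a saline sham gives me no reason to discount them.

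The microscopy rats are a separate set, so the denominator stays at forty. I will report one-week pneumonia mortality as 25% (10/40, 95% confidence interval roughly 13 to 41%), including humane endpoints, with all deaths between days one and three.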